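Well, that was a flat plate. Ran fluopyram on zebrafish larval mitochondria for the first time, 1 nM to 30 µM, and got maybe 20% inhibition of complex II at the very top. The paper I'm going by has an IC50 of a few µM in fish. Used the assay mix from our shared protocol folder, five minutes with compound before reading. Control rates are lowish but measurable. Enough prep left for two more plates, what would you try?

My best bet is that the shared mix contains PMS, which takes electrons upstream of the ubiquinone site that fluopyram blocks, or added quinone, which competes for that site. Check the recipe first. Next likeliest is background dye reduction swamping a poorly activated enzyme.

Use one plate to separate these:

1. Compare the old mix with succinate:cytochrome c reductase, which uses the membrane's own quinone: 50 µM oxidized cytochrome c, 20 mM succinate and 0.3 mM KCN in phosphate buffer, pH 7.4. Omit PMS, quinone and antimycin, and also BSA, which can bind fluopyram.
2. Preincubate freeze-thawed mitochondria with succinate for 15 minutes at 28 °C to release inhibitory oxaloacetate, which may lift your rates. Give the compound ten minutes, start with the acceptors and read cytochrome c at 550 nm.
3. In each mix, run vehicle, 3 and 30 µM fluopyram, and 1 µM atpenin A5 if available. Subtract a blank with 20 mM malonate and no succinate.
4. Add a cytochrome c set with 80 µM decylubiquinone.

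Inhibition only in the new assay implicates the old mix, a high blank means background, and weaker inhibition with quinone suggests competition. Spend the last plate on a 0.03 to 30 µM curve under the best conditions. With cytochrome c, also titrate using 20 mM glycerol-3-phosphate instead of succinate. This bypasses complex II, so much weaker inhibition rules out complex III as the main target.

If atpenin works but fluopyram doesn't, make fresh stock before that plate and check your reference's species and assay, since zebrafish may simply be less sensitive.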